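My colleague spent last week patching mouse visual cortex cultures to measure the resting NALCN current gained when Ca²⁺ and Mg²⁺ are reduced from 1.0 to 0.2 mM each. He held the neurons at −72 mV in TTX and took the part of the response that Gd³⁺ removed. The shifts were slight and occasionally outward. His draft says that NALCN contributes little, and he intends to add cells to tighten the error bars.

That conclusion is premature. Lowering divalents can also turn on a Gd³⁺-blockable outward current that offsets NALCN at rest, however many cells he averages.

He should repeat his subtraction at steps between −100 and −50 mV. The opposing current appears weakest at −100 mV, so with NALCN reversing near 0 mV, 0.72 times that difference estimates the resting gain.

His draft should give both scaled and net values, without claiming an upper limit. The calculation treats NALCN as ohmic, and it will fall short if hyperpolarization reduces conductance, as it can in expression systems.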